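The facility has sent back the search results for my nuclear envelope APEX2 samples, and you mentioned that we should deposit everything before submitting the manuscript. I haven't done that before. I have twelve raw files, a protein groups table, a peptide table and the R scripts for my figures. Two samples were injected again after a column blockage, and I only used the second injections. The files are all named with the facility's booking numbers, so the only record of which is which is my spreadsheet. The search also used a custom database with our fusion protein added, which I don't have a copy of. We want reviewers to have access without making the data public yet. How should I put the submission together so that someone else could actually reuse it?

Deposit it in PRIDE, which gives you a ProteomeXchange accession for the manuscript and private reviewer access until you release the data.

First, ask the facility for the exact FASTA they searched, including your fusion and the contaminants, along with the UniProt release. Request the full search output, parameter file, software version and acquisition methods too. If they can export mzIdentML or mzTab with the associated peak lists, you can make a "complete" submission. Otherwise, a "partial" submission with native output is widely accepted. If the FASTA is lost, rebuild it using your construct sequence and have them repeat the search.

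Keep the raw filenames, since the search results refer to them. Turn your spreadsheet into an SDRF sample table using a PRIDE template, linking each file to its construct, condition, biological replicate and column in the results. Spell out what each control lacks, and have the facility check the mapping against its injection log.

Check whether your twelve files include the two failed injections. Deposit the runs you analysed and explain the reinjections in the protocol. If the failed runs were searched too, ask for a search without them, as they can affect normalisation and matching between runs. Failing that, include them, clearly marked as excluded from downstream analysis.

Add both unedited tables, the R scripts, your sessionInfo() output and a README covering labelling, enrichment, filtering, imputation and which script makes which figure. Before uploading, have a colleague regenerate the figures from that folder alone, which quickly exposes missing files and paths specific to your computer.

Then register, upload with the PRIDE Submission Tool and allow a week or two for processing. Put the accession in your data availability statement, test the reviewer credentials and supply them with the manuscript. Remember to release the dataset when the paper is published.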